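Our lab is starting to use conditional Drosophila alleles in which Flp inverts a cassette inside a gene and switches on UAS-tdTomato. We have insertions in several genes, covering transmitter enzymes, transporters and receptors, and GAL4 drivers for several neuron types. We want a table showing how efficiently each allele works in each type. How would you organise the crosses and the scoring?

Most people would cross each allele to a driver with UAS-Flp, count red cells, and discard any stock that gives none. That can throw away good alleles. A reporter inside a gene can remain entirely dark with both GAL4 and Flp present, apparently because a cell that silences the host locus silences the reporter too.

1. Find out whether each neuron type expresses each host gene, using transmitter identity, transcript data or staining. Consider receptors separately, since a cholinergic neuron can express the GABA receptor Rdl.
2. Write a prediction in every box of your table. This matters most, because success in one cell type does not transfer to another. Expect roughly 70–95% labelling for working pairings, and little or none where the gene specifies a transmitter the cell does not use.
3. Include an independent UAS-GFP. In each brain, divide double-positive cells by GFP-positive cells, and treat the fraction as a lower bound on inversion.
4. Obtain nSyb-GAL4 at the outset. Cross it, with UAS-Flp, to every allele predicted or found to be dark. Look for a reproducible pattern particular to that locus, and do not expect every neuron to be red.
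5. Alongside this, test each specific driver and Flp with an allele known to label those cells.

If both controls label and the pairing stays dark, enter zero as a valid result. If the allele is also dark with the broad driver, suspect the stock or cross. If the known allele fails, suspect the driver, Flp or staining.

The evidence for dark pairings is narrow, and silencing has not been distinguished from a cell-specific failure to invert. Orientation-specific PCR on sorted cells will tell you whether your dark cells inverted. Finally, some unexpressed genes may permit labelling, so red signal does not prove host-gene expression.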